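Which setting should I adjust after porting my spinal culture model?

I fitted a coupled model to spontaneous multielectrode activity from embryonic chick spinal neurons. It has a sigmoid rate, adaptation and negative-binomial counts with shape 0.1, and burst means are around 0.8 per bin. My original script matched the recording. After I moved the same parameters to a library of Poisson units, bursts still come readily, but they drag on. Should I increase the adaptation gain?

**Best answer:** Leave adaptation alone until you have restored your original counts. Before each Poisson call, scale the mean by a Gamma(shape 0.1, scale 10) random number, never reusing it across electrodes or bins. That mixture is precisely the distribution you fitted.

People tend to picture extra variance as the spark for a burst, but here it seems to work mainly as the brake. At a mean of 0.8, your script returned zero about 80% of the time, and the library does so about 45% of the time. The sigmoid flattens the effect of large counts, so what matters is losing the lulls that let recurrent firing die out. Raising adaptation could mask this while distorting recovery between bursts.

I would also skip a Poisson refit. That tends to produce couplings that barely burst at all, which is a separate failure from the one you have.

This explanation has only limited support, from cortical culture, so test it on your spinal model. Toggle the multiplier in long free runs and compare duration and interval histograms with your script's.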